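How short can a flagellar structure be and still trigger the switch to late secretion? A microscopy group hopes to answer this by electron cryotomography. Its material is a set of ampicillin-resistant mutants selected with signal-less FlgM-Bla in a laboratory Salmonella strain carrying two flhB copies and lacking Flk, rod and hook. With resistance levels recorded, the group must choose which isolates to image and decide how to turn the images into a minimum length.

The usual approach, imaging the most resistant isolates, wrongly assumes that resistance means something was built. Around half may be secY (prl) mutants sending intact reporter through Sec. Delete fliP and exclude isolates that remain resistant. Sequence fliQ, fliP and fliR in the others, and test fliK deletion and flk restoration separately. Both should block late export in pore mutants. A weakened pore lets FliK trigger switching with nothing to measure, probably by slowing its transit. Neither class supplies a minimum length, so reserve that analysis for isolates with independent evidence of assembly.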